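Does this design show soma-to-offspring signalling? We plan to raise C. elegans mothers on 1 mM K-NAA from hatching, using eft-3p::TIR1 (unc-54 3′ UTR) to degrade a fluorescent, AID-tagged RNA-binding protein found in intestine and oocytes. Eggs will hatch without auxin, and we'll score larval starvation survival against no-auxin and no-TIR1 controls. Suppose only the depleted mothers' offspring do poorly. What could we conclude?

Best answer: Look at how you decide which cells are affected. One rule does all the sorting, and anything that unexpectedly satisfies it gets treated as the intended type. Blood analysts meet this when they discard cells bearing the white-cell marker CD45. Some tumour cells carry it too, probably picked up from white-cell vesicles, and are thrown out with them.

Your rule is that whatever responds to this driver is somatic. If oocytes lose the protein too, poorly supplied eggs could masquerade as a message from the mother's body. Both controls would behave just as you hope.

The eft-3p driver can cause strong germline depletion under auxin, probably owing to weak TIR1 expression there. Results from different labs conflict, so check it directly. Until then, you could say only that depletion harms offspring, with the site unresolved.

Image the protein in distal germ cells and oocytes at your dose and stage. Subtract untagged background and divide by the corrected signal in tagged mothers without TIR1. Then compare germline-only sun-1p with intestinal ges-1p, verifying each. Claim somatic signalling if intestinal depletion harms offspring while the protein is preserved both in the germ line and in the offspring themselves, which inherit the driver and can meet auxin in the uterus.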